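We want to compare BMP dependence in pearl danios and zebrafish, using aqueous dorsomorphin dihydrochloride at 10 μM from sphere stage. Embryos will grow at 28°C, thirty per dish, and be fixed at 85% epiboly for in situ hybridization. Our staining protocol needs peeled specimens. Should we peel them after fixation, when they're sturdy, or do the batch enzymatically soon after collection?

Your choice also determines whether the drug meets a coat on its way to the cells. Anything that slows entry can make a response look small, and unequal coats can make equally sensitive samples look different. In chromosome mapping, for instance, an enzyme that cuts DNA well in thin tissue slices does poorly in thick ones, possibly because it struggles to diffuse in.

Late peeling leaves the chorion in the drug's path throughout treatment. You could underestimate BMP's role in both fish, or mistake a difference between their envelopes for one in patterning.

Do it early. Zebrafish should be dechorionated before receiving this salt, because the moderate dorsalization at 10 μM is reported to be greatly weakened by leaving chorions on. The evidence is thin, and limited access is only the probable cause. At about 3 hours, use 0.5 mg/mL pronase on treated and control groups alike, stopping when the first chorions collapse. Wash three times in E3, then keep the embryos submerged over thin 1% agarose for dosing.

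For pearl danios, this remains a suspicion. Pilot the digestion, then divide one clutch into intact and peeled groups, each with drug or water. Stronger dorsalization in the peeled, treated group would show that their chorions matter too.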